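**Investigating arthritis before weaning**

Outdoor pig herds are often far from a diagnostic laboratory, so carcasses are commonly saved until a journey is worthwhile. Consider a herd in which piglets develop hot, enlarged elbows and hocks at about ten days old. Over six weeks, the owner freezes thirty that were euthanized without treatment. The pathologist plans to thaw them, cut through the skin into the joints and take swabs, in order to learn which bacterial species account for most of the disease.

Disinfect the skin with 70% alcohol before flaming it, and swab an apparently healthy joint ahead of the diseased ones in each piglet.

Singed skin looks sterile, but a few seconds of heat may not reach organisms among the hairs or within creases. Freezing may also ease their passage into the skin, and they can multiply as it thaws. With flame alone, more than half the cultures may be mixed, obscuring pathogens and exaggerating the role of skin residents. Adding alcohol can be expected to remove about half of this problem. Control joints help in interpreting the rest.

Thaw the carcasses in the cold and leave the body cavities unopened until sampling is finished. Choose the two most severely affected joints and, if available, a normal-looking partner on the opposite limb. Starting with that partner, wipe away dirt and apply the alcohol. Allow it to evaporate, put the bottle and wipes at a safe distance, and play a Bunsen flame over the site for 2–4 seconds. Make the incision with an unused sterile blade. Pass the swab between the edges without contact and rub it on the synovial membrane. Place it in Amies medium for same-day dispatch, then lay the joint open and record the lesions.

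The strongest finding is moderate or profuse pure growth of a recognized pathogen from a visibly diseased joint. Across the batch, compare how often each species appears in affected and control joints. If *Streptococcus dysgalactiae* is largely confined to affected joints, it is a credible cause. If *Staphylococcus hyicus* is about equally common in both, its presence proves little. Infection often involves several joints, including some that look normal, so doubtful cases need histology.

The evidence for this preparation is modest, and it has not been shown to outperform skinning or aspiration. Monitor mixed cultures as a share of joints sampled, a rough indicator of contamination, keeping affected joints, controls and joint types separate. Expect most difficulty near the foot. If the share remains high, consider aspirating under sedation or directly after euthanasia.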